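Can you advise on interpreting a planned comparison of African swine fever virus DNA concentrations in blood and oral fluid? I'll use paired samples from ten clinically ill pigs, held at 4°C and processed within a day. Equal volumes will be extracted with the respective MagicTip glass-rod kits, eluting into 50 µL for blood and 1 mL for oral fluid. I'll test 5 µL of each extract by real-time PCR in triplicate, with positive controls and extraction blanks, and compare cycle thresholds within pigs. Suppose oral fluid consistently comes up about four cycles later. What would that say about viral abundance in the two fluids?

A cycle threshold reflects the DNA that reaches the reaction, so each step between the fluid and the well matters. Storage for a day at 4°C should have little effect on this stable virus, and equal input volumes introduce no difference. The elution buffer, however, also dilutes the DNA that it releases. A 5 µL aliquot contains one tenth of the 50 µL blood extract but only one two-hundredth of the 1 mL oral fluid extract. With equal starting concentrations and recovery, the oral fluid reaction receives 20 times less template. At full PCR efficiency, that delays it by about 4.3 cycles, which accounts for the whole supposed gap. Positive controls and blanks would not reveal this.

The rods and the fluids may also affect yield. A glass surface has limited binding capacity, abundant host DNA and protein in blood can compete for it, and mucins or feed debris can interfere in oral fluid. Carried-over haem or oral inhibitors can delay amplification, with the smaller blood eluate providing less dilution. Every twofold difference in recovery moves the result by one cycle, and differences of that size are plausible between two kits. Their direction cannot be predicted, so they limit the precision of any corrected comparison.

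A four-cycle delay would therefore indicate roughly similar viral DNA concentrations in the two fluids, assuming comparable recovery, and would not support the apparent 16-fold deficit in oral fluid. The corrected oral fluid to blood ratio is 20/16, or about 1.25, which is indistinguishable from equality here. Results should be converted to copies per millilitre of original fluid using a standard curve and each elution volume, or approximated by subtracting 4.3 cycles from the oral fluid values. Spiking a known amount of target into negative blood and oral fluid before extraction would measure the remaining difference in recovery and inhibition.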